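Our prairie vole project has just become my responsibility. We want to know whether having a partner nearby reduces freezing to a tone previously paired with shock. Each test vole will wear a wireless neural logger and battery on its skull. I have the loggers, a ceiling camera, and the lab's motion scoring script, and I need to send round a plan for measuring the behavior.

Mice can prop head-mounted loggers against floors or walls, making rest and freezing indistinguishable even by eye. That evidence is thin, so I need to check voles directly before committing the cohort. I'll film habituated, unconditioned animals from the side for a full session, with and without loggers, comparing propping, immobility, and locomotion. If loggers cause propping or raise immobility beyond daily variation, I'll lighten the load and repeat. If ambiguity stays common, freezing must come from separate voles without loggers, and I'll align the neural data to tones.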